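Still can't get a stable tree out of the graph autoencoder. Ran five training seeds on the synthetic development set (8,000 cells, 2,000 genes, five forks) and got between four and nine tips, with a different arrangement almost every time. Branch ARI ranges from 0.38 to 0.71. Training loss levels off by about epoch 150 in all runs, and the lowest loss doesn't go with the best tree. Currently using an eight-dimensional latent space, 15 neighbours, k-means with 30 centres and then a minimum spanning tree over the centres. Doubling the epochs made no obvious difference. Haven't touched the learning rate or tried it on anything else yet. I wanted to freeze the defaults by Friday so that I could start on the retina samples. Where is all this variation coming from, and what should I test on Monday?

My best bet is the k-means and spanning tree step. Small shifts in 30 centres can rewire the tree, and spare centres become false tips. The embedding may vary too, since the loss doesn't score topology. Learning rate and epochs can wait.

On Monday, test in this order:

1. Freeze one embedding and rerun the tree step with 20 k-means seeds. Similar scatter implicates that step. Use 50 restarts, try 15, 20, 30 and 50 centres, weight edges by neighbour connectivity, and prune tips holding under about 1% of cells.
2. Cluster all five embeddings using one fixed set of cell assignments, then rebuild the trees. Remaining disagreement comes from the encoder. Try 30 neighbours and 16 dimensions, or average distances across seeds.
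3. Run the same tree step on 20 to 30 principal components. If that wins, the encoder is losing structure. If everything fails, check whether centroids of the true branch segments recover the tree, since the simulation itself may contain shortcuts. In Splatter's paths mode, for example, later branches can fold back near earlier ones. If yours do, regenerate the data before tuning further.

Five binary forks should give six terminal tips, plus the root if it is a leaf. Choose settings by median ARI and topology agreement, then confirm on three fresh simulations with different shapes, ideally including one from another simulator, before freezing. If it is still unstable on Friday, start the retina with a consensus tree and Slingshot as a cross-check.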